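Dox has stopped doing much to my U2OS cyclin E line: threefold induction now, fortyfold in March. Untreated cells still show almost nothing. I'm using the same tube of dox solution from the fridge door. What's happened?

Your dox has most likely gone off. It degrades in solution over weeks in the fridge, faster with light and warming, so a tube from March could have lost much of its activity.

Make a fresh 1 mg/mL stock in water, filter sterilize it and freeze single-use aliquots at −20 °C in the dark. Compare old and new at your usual dose for 24 hours, alongside untreated cells and a fresh series at 10, 100 and 1,000 ng/mL. If fresh dox restores induction, bin the old tube.

If it doesn't, consider these in order:

1. The cassette has been silenced, or poor responders have taken over. Both happen with months of passaging, and even slight cyclin E leak can favor cells that stop expressing it. Thaw a vial frozen in March or earlier, keep it under selection and induce it beside your current culture.
2. The assay has drifted. Rerun a saved March sample with the new ones. If that also reads low, try fresh primers or antibody.

Cyclin E immunofluorescence is useful if the cells are at fault, since a few very bright nuclei among many ordinary ones means only a minority still respond. Without an early vial, you can recover those by cloning, or remake the line. For longer inductions, replace the dox every 48 hours.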